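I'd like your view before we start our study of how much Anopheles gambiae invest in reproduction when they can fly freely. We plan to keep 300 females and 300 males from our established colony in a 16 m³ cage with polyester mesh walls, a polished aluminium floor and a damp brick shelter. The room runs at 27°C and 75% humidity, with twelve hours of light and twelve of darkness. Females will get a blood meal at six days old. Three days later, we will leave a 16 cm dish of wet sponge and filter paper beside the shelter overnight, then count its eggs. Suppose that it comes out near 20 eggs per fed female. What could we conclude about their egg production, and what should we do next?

Twenty eggs per fed female would be low, since a well-fed Anopheles gambiae commonly matures 50 to 150. It is tempting to read that as a cost of flight, but an egg is counted only if it is matured, laid, and laid in your dish.

Timing is an unlikely explanation, because three days at 27°C is enough to mature a batch. Six days with equal numbers of males should allow most colony females to mate, although any virgins would largely withhold their eggs. Small females sometimes need a second meal, and some gravid ones will not lay in a single night. Dissection would reveal these cases.

The larger uncertainty is where the eggs land. Gravid females find water partly by sight and partly by moisture. A polished floor could resemble a pool at dusk or in stray light, and it is vastly larger than your dish. Complete darkness would weaken that cue, but would not remove the attraction of damp brick, which is also available before the dish arrives. Eggs on either surface would be easy to miss, and a female that laid there would look just as spent as one that used the dish.

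You could therefore conclude only that about 20 eggs per fed female were recovered, which is a lower bound on production. Attributing anything to flight would also require a matched group with restricted flight.

I would run a pilot with two precautions. First, cover the floor with matt white paper to remove the reflection, and count eggs on it and on the brick separately from those in the dish. Second, dissect about 30 fed females roughly 48 hours after feeding, before that night's laying, to count developing eggs and check insemination.

I expect the ovaries to show substantially more than 20 eggs per female. I am fairly confident of that, but less sure that the floor would be the main cause of the shortfall.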